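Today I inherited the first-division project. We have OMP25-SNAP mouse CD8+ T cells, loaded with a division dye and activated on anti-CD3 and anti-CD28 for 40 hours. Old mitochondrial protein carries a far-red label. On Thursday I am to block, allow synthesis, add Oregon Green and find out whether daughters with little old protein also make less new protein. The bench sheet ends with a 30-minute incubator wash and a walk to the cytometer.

What could make a daughter dim in green? She either made little protein or has already disposed of it. Cells with little old label lose new label fastest, and mitophagy will keep running in the incubator. That last wash could create the very difference I am looking for.

So I will drop it. After 30 minutes in 5 µM dye at 37°C, I will do three cold washes, carry the tubes over on ice and run them directly. Leftover dye is my worry then, so I need tag-negative and freshly blocked cells to sit well below my samples.

Within division one, I will gate on old label and take S as each gate's green median minus the time-matched tag-negative median. S(0) is my best synthesis estimate, though turnover before the reading still affects it.

I will also rewarm aliquots with vehicle or 20 nM bafilomycin A and calculate S(t)/S(0) at 30, 60 and 120 minutes. If the daughters start alike and drift apart, less so with bafilomycin, I should report a difference in clearance.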